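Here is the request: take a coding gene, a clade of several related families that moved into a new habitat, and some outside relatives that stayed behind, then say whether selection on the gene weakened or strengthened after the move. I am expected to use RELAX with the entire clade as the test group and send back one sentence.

One sentence may be too few. RELAX assigns one K to everything I label, so the clade can look intensified even though a family within it is significantly relaxed. Families might diverge through diet or through physiology. Before answering, I'll list the major families, run each against an unchanged outside reference containing none of the others, and adjust for multiple tests. Should significant values of K land on both sides of 1, each family gets its own sentence. Should all point the same way, I'll send the whole-clade answer.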